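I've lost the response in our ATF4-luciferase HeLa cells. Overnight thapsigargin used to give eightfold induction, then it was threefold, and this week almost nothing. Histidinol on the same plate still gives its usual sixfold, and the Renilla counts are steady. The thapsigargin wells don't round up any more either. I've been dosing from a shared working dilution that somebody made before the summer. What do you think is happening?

Your thapsigargin working dilution has almost certainly lost its potency. Histidinol still gives sixfold induction, so the reporter, the luciferase reagents and the pathway from eIF2α to ATF4 all work. The loss of rounding independently suggests that the cells are no longer being stressed. A gradual decline fits an old shared tube, because thapsigargin can degrade with repeated thawing in DMSO that has absorbed water, and it sticks to plastic in aqueous dilutions.

You can settle this with one plate.

1. Dissolve fresh thapsigargin at 1 mM in anhydrous DMSO, or borrow an aliquot that has worked recently. Avoid relying on the old parent stock, which may also have deteriorated.
2. Compare old and fresh at 10, 30, 100 and 300 nM, plus your usual dose, for the normal overnight treatment. Dilute into medium just before dosing and match DMSO across wells, ideally at 0.1% or less.
3. Include vehicle, histidinol and tunicamycin at about 2 µg/ml. Histidinol acts through GCN2, so tunicamycin provides the separate check on PERK.
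4. Look for rounding before lysis, and inspect raw firefly and Renilla counts, since toxic doses can distort the ratio.

If fresh drug restores the response, discard the shared dilution and tell the other users. Repeat experiments from the period of decline, particularly any with negative results, because the real dose is unknown.

If fresh thapsigargin fails but tunicamycin works, try another lot, then an early-passage vial in case the cells have become less sensitive. If both fail while histidinol works, thaw early cells and compare the PERK mobility shift and eIF2α phosphorylation after one to two hours of treatment. I doubt you'll need to go that far.

Store the new stock in dated, single-use aliquots at −20°C, protected from light, and let each warm before opening to keep condensation out. A submaximal dose on every plate is a useful early warning, as it reveals fading potency well before a saturating dose does.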